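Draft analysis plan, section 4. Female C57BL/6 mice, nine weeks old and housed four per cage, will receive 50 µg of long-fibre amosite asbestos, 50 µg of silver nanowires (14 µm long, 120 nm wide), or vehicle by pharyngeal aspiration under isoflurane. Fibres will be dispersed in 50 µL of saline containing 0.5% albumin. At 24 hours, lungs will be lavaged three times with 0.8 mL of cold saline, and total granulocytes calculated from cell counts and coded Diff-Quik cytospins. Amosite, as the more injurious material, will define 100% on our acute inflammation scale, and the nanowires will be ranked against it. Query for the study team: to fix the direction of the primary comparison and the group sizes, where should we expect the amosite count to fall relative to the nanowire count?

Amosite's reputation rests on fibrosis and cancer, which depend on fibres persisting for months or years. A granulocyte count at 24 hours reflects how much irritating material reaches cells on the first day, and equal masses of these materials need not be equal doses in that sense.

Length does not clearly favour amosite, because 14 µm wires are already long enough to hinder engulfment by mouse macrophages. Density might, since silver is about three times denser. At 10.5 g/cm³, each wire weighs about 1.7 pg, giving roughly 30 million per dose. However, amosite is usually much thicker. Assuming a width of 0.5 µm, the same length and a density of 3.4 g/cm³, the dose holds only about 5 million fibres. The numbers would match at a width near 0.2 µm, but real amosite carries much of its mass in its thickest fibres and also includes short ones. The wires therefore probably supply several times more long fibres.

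Suppose, then, that amosite returns the lower count. Would that show it had caused less inflammation? Fewer fibres might have recruited fewer cells, but the same count could come from a badly inflamed lung whose cells stayed in thickened walls and aggregates. Lavage collects only free cells, and nothing in the plan separates these opposite readings. The fibre estimate cannot do so, because it rests on an assumed width and says nothing about the injury each fibre causes.

Which reading applies could not have been worked out from these facts. Experimental evidence on long amosite, though limited, suggests that its lavage count can be modest, even below that of long silver nanowires, when its tissue lesions are clearly worse. Congestion may hinder washout, but that remains a suspicion, and the bias is too poorly characterised to correct numerically.

The team should expect that amosite may count the same or lower, without concluding that it is milder. The primary comparison should be two-sided and sized for the smallest difference worth detecting, and the scale anchored to the amosite count should be dropped. About four additional mice per group should provide unlavaged lungs at 24 hours, with all lobes scored blind. Severe lesions alongside a modest count would mark that count as a probable underestimate and leave the ranking unresolved.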